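An immunologist would naturally take a mononuclear cell bearing F4/80 and CD68 for a macrophage. In virus-infected mouse skin, however, cells carrying the neutrophil marker Ly6G can show all these features, and so inflate the macrophage count.

Similarly, the protein MPP8 is used to locate the silencing complex HUSH on the genome. It also binds there without HUSH, so its signal can rise where the complex is being lost. Both markers admit something extra when circumstances change.

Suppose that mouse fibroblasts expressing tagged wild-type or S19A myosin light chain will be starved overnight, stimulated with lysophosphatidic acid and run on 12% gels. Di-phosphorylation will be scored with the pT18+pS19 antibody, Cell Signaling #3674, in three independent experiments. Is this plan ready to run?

Here too, one marker defines the target in unfamiliar material, where other things may satisfy it. The antibody corresponds to F4/80 or MPP8, and the extra population is S19A phosphorylated only at T18, which would be reported as di-phosphorylated.

In endothelial immunoblots, #3674 detects wild type and S19A, but not T18A or T18A/S19A, despite appearing di-phospho-specific in native lysates and immunofluorescence. Suspect the same in fibroblasts, and test it first. Add the two missing mutants, and run stimulated and resting lysates on 10% gels with 30 μM Phos-tag and 60 μM MnCl2, which separate forms by phosphate number. Probe with #3674 and for total light chain. Any S19A phospho-signal should lie at the one-phosphate position.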